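An engineer simulating a shaken flask would naturally assume that misplacing the wall by under a millimetre hardly matters. Yet a slight kink between base and wall can lower the predicted liquid crest by many millimetres, probably by disturbing the flow. Motion can respond to a boundary far more strongly than its dimensions suggest.

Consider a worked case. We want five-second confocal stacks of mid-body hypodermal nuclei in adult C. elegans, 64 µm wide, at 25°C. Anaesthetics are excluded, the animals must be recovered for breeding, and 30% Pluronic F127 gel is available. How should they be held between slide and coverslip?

The unspecified gap is another boundary where a few microns could transform movement. The glass corresponds to the flask wall, although here the remedy lies in spacing and friction, with no junction to smooth. Too much room lets the nuclei shift between slices.

Adults can move about 120 µm per stack in gel alone, and about 24 µm with 40 µm spacers. Reaching 1–2 µm requires a compression, 1 − (bead diameter / worm diameter), of about 0.5–0.6. Here, 30 µm beads give 0.53. Mix them into the solution at 4°C, mount within two minutes, and press down to one bead layer. Sessions of up to ten minutes are well tolerated. Because laboratories' findings differ, verify stillness with a short time-lapse.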